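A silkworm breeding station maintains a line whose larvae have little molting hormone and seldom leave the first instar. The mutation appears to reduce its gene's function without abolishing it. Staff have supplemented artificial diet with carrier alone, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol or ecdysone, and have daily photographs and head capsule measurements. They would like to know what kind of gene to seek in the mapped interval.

Each molt in these records arises from sterol passing through a chain of enzymes, and each supplement skips the steps before its entry point. Three expectations follow.

If only delivery is poor, ample cholesterol feeds an intact chain and restores essentially normal development. If one conversion is limiting, compounds entering after it work fully and those before it work poorly, giving a sharp step. If every enzyme is weak, each later entry skips more bottlenecks, giving a gradual rise.

Yet even a weak chain makes more hormone when given more substrate. Cholesterol or 7-dehydrocholesterol may thus move most larvae up one instar, making the third case resemble the first if you merely ask whether they outperform carrier.

Assign every larva its highest instar instead. For each supplement, take the proportion reaching third instar or beyond, subtract the carrier proportion, and divide by the same difference for ecdysone. Plot these values in pathway order and match the shape.

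The endpoint is borrowed from limited fly work, so verify that ecdysone gets silkworms that far. Check any gradual rise against enzyme transcripts in dissected prothoracic glands.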